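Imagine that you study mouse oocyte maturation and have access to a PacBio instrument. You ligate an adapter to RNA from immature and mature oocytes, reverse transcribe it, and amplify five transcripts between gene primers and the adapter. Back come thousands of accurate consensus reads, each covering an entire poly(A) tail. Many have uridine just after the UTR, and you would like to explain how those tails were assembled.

An accurate consensus tells you what was in the PCR product. Whether that product represents the RNA is another question. Ligation-PCR libraries can show uridine rivaling adenosine at the junction when other preparations show little. The cause is unsettled, so changing the sequencer is no guarantee.

First, establish what you selected. An RT primer ending in thymidines favors A-ended tails and cannot fairly count those ending in uridine.

Second, take the bases between UTR and adapter, verifying the boundary against the genome. At every position, divide the uridine count by the number of tails that extend that far.

Third, and this matters most, measure the same transcripts at the same stages without adapter-anchored, gene-specific PCR. Reprocessing your existing reads cannot substitute for this. Ribodepleted RNA-seq is an inexpensive choice, because a few dozen junction reads will tell half from a few percent. Direct RNA sequencing avoids amplification, although its homopolymer errors can masquerade as scattered uridines. Sanger clones test only your sequencing and processing, since they share the upstream steps.

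Fourth, lay out the counts for each transcript and method. Are non-A bases present? How common are they? Where do they sit? Methods can agree on the first answer and disagree on the others.

Fifth, interpret only the agreements. If junction uridine holds up, look for individual reads with uridine followed by adenosine before proposing an order of addition. If it fails or goes untested, call it an amplicon observation that may be technical, and leave mechanism out.

Finally, treat length separately. Sequencing tends to underestimate it, yet the direction of change between stages processed together can hold even when composition does not. Check that on a gel.

The evidence behind this caution is thin and offers no correction factor. Junction uridine can be real, and your independent library is how you find out.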